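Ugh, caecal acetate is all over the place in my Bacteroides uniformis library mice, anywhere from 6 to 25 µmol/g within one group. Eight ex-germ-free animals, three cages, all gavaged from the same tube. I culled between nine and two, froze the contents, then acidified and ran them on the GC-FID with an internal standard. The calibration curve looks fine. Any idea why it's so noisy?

My first suspect is the five-hour cull window. Mice eat mostly at night, so caecal substrate and fermentation change through the day. Plot acetate against cull time, coloured by cage. If there is a trend, cull within an hour or so next time, rotating between cages. If you went cage by cage, time and cage effects will be tangled.

Next comes sample handling. Contents keep fermenting while warm, acetic acid is volatile after acidification, and these large caeca vary in water content. Mix the whole contents, snap-freeze weighed aliquots of about 50 mg within minutes, and dry one for a dry-weight correction. Extract cold in capped tubes, adding the internal standard at the start.

A good calibration curve won't reveal extraction problems or carryover, so re-extract your highest and lowest samples in triplicate, with acidified blanks between injections. Agreement within about 10 to 15% puts the variation in the mice or collection. Otherwise, inject one extract repeatedly: scatter there points to the injector or liner, while stable results point to extraction.

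If values cluster by cage or remain unexplained, check for another organism, particularly E. coli donor if the library was made by mating, since it can survive selection and makes acetate. Plate the stock and contents aerobically, adding diaminopimelic acid if the donor needs it, with 16S sequencing as the fallback, and reselect the library on gentamicin if you find donor. B. uniformis qPCR on the same samples will show whether colonisation was uneven, but won't detect a second species.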